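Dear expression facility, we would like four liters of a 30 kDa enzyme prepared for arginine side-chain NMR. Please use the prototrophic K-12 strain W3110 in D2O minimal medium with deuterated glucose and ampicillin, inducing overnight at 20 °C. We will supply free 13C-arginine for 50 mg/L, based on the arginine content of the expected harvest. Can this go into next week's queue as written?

Thank you for the details. We'd like to run a pilot first, because the supplement has been sized from the composition of the harvest alone. What ends up in cells is only a lower bound on what they consume. If they can also synthesize the compound, any deficit is made up without label, and nothing in the growth curve need warn us.

W3110 can make arginine throughout your overnight induction. We therefore suspect that enrichment will be lower than you expect, which would waste four liters of heavy water and could leave you blaming the enzyme's size for missing peaks.

Our reason is the behavior of BL21(DE3) in short inductions with glucose and ammonium. There, despite feedback inhibition, incorporation can trace a sigmoid that stays low until about 40 mg/L and exceeds 85% at 80–120 mg/L. The mechanism is uncertain, and findings elsewhere are mixed. Your strain, solvent and induction time all differ, so we can't simply borrow those doses.

Please send enough for five 50 mL cultures at 40, 60, 80, 120 and 160 mg/L, about 25 mg in all. We'll use your exact conditions, measure incorporation from peptide masses, and fit a sigmoid. We'll then run the large prep at the lowest plateau dose, reducing its volume if your label won't stretch.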